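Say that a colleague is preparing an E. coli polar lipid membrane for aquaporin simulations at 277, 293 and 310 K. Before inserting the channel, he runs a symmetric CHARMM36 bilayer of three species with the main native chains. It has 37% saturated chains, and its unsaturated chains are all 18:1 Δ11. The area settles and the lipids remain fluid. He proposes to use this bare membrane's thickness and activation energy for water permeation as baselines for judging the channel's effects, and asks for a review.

The saturated fraction is right and should be preserved. However, a stable, fluid bilayer can still be a biased baseline. This kind of reduction can have too little area per lipid and modestly too much thickness and order, most noticeably near 277 K.

Reports of that bias vary among groups. To see whether it affects his runs, he should compare those three properties with the full fourteen-lipid mixture at 277 K, using replicates of each. For a purely structural baseline, agreement would justify his model, and excess order would be grounds to try non-native 18:1 Δ9, which largely repairs the structure in CHARMM36.

His need for transport data matters more, though. The Δ9 replacement should be expected to worsen an already overestimated activation energy for water permeation, and it does not restore compressibility. He could improve the thickness while making the water baseline less accurate.

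Because he needs structure and permeation from the same membrane, he should calculate both baselines with the full mixture at all three temperatures and insert the aquaporin into that bilayer.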